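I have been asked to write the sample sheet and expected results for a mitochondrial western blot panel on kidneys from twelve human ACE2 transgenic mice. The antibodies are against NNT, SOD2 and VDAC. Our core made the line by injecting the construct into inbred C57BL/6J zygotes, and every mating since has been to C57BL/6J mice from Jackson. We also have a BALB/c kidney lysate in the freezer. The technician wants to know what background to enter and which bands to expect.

NNT is the band to think about, because C57BL/6J is homozygous for a deletion in Nnt and makes no full-length protein. Can I extend that to these transgenics?

That inference fails when a line called C57BL/6J began on a mixed background. K18-hACE2, for instance, was founded on C57BL/6J × SJL/J, and SJL/J has intact Nnt. Such mice can carry a working copy even when bought directly or backcrossed, so I would genotype each one before predicting anything.

Our line, though, began in inbred C57BL/6J zygotes and has only ever been mated to C57BL/6J. No other strain has had a chance to contribute an intact allele. Carrying human ACE2 does not change that. The ordinary prediction from the strain holds, and I have no reason to order twelve Nnt genotypes.

My plan is therefore the usual one.

1. I will enter the background as C57BL/6J and give Nnt status as homozygous deletion, inferred from the line's origin and breeding.
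2. I will predict no full-length NNT in any of the twelve kidneys, with SOD2 and VDAC present in all of them.
3. I will ask for equal amounts of protein in each lane and for the BALB/c lysate on the same gel. That strain has intact Nnt, so its lane will show whether the antibody and transfer worked.
4. We will check loading with a total protein stain and use VDAC to confirm that each lysate contains mitochondrial protein.
5. We will read a full-length NNT band in the BALB/c lane, with none in the transgenic lanes, as the expected outcome. If the BALB/c lane is blank too, we will troubleshoot the blot before interpreting it.

The sheet can go to the technician today.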